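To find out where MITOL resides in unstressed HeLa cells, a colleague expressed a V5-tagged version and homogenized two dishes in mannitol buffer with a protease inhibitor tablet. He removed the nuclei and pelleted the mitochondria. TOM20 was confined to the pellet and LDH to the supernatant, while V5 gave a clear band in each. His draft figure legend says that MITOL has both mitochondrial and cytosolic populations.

The legend goes beyond the evidence. Despite four transmembrane segments, tagged MITOL can detach during fractionation while TOM20 stays, possibly through continued p97/VCP activity. He should repeat the preparation on ice with 10 µM of the p97 inhibitor NMS-873 in the lysis buffer only, spinning the postnuclear sample at 3,000 × g and then 100,000 × g. Because the inhibitor's separate benefit is unproven, he needs a matched vehicle sample. A smaller soluble share of total MITOL with the drug would suggest release after lysis. Any cytosolic population needs confirmation by imaging intact cells.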